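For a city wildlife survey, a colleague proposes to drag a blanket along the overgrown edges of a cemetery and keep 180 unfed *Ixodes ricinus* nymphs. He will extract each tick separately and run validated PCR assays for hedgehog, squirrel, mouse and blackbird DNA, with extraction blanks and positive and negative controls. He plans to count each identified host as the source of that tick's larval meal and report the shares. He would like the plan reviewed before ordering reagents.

The plan is sound, and he can assign these hosts to the larval meal.

Stage assignment becomes a problem when a tick has fed at two stages. Among laboratory-reared, membrane-fed *I. ricinus*, some adults show DNA from their larval host, so an animal detected in an adult need not have fed the nymph. Results vary between labs, which is why people analyzing adults should check their own system with ticks given different known blood at each stage.

His ticks, however, are unfed nymphs. They have fed only as larvae, and there is no earlier feeding stage to confuse with that one. He should proceed as follows.

1. Confirm the species and stage while sorting the catch, and give each nymph its own labeled tube.
2. Clean the outside of each tick and extract it individually, taking blanks through the same procedure.
3. Run the four host assays with the planned positive and negative controls.
4. Accept calls from runs whose controls behave correctly, and record each as a larval host.
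5. Record ticks without a signal as "host not identified." They did feed, but the DNA may be too scarce to detect or may belong to an animal outside the panel.
6. For each host, divide the number of nymphs positive for it by the number with any identified host. Give that denominator and the total tested beside the percentages.

The resulting shares describe identified larval meals among ticks that survived to seek a host as nymphs, which answers his survey question. He needs no feeding experiment and no special qualification about stage. He should order the reagents and run the survey as written.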